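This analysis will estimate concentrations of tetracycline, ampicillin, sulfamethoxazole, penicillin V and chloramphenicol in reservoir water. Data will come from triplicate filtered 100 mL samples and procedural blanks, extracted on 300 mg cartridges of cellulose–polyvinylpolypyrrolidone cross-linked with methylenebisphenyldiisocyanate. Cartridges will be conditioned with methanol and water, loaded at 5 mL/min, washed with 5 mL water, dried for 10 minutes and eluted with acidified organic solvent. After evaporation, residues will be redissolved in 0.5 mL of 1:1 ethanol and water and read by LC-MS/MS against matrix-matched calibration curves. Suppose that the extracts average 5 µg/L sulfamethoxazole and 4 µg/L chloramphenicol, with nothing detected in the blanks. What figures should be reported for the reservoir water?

Let's start with what the instrument sees. We put 100 mL of water through the cartridge and finish with 0.5 mL of extract, so at full recovery we have concentrated it 200-fold. At 5 µg/L, that extract holds 2.5 ng of sulfamethoxazole, and at 4 µg/L it holds 2.0 ng of chloramphenicol. Each amount came from 0.100 L of reservoir water.

Could the cartridge itself have supplied those signals? An isocyanate-cross-linked polymer might shed aromatic amines or oligomers into acidified solvent. But neither antibiotic is a component or plausible breakdown product of this sorbent, and an interferent would have to match both retention time and mass transitions. Our procedural blanks went through the same elution and showed nothing, so we can set that aside. Ion suppression from co-extracted material is what the matrix-matched curves account for.

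Next we ask how much was lost on the way. If the standards were spiked into matrix before extraction, the calibration already allows for losses. If they were added afterwards, it does not. We are loading a modest volume onto 300 mg of sorbent at trace concentrations, washing only with water, and redissolving two nonvolatile, reasonably stable compounds in a solvent that suits them. Sulfamethoxazole retention can vary with pH, but nothing given points to severe breakthrough. For scale, 85% recovery would make the true values about 18% higher, and we should apply such a correction only if we have measured it.

So we divide the extract concentrations by 200 and report 25 ng/L (0.025 µg/L) sulfamethoxazole and 20 ng/L (0.020 µg/L) chloramphenicol. We describe these as dissolved concentrations, since the samples were filtered, and state whether the calibration accounts for recovery.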